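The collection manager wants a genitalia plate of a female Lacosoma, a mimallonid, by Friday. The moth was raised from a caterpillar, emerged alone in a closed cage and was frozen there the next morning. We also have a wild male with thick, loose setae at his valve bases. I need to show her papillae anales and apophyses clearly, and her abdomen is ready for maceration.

Do I need a record before extending her? That matters when a female may carry a male's shed setae in her terminal pouches, because extension can push most of them out before anyone sees them. Those setae apparently arrive during mating, however, and this moth spent her whole adult life alone. She has no transferred setae to lose. I'll macerate, clean, extend, stain lightly and photograph in the usual order, using clean tools and sparing any delicate sacs, then store the preparation in glycerol.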